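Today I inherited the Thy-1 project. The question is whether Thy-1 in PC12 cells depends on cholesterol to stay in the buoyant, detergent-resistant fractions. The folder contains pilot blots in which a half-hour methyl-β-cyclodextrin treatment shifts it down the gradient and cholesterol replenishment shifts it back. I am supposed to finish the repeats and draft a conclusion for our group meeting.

Before anything else, I must measure what this treatment removes, covering phosphatidylcholine and sphingolipids along with cholesterol. A mild exposure can cut their shares and dislodge a protein while total cholesterol looks the same. Replenishment could still work by reordering a membrane that lacks something else. Neither the pilot rescue nor a lone cholesterol value would reveal that.

I will run three independent repeats with vehicle, treatment, add-back and time-matched recovery. Sister dishes will supply detergent-free membranes for protein and cholesterol assays, total Thy-1 and flotillin blots, and thin-layer chromatography against standards. For each lipid, I want 1 − treated/vehicle, using amounts per milligram of protein. A flat cholesterol result will not make me skip the gradients or reach for a higher dose.

Other groups' findings disagree, so I need to see which pattern our cells follow. If only cholesterol falls, and add-back normalises it and Thy-1, I can argue for cholesterol. If other lipids fall, my slide will say "cyclodextrin-sensitive and reversed by cholesterol loading", and I will propose inhibiting cholesterol synthesis next.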